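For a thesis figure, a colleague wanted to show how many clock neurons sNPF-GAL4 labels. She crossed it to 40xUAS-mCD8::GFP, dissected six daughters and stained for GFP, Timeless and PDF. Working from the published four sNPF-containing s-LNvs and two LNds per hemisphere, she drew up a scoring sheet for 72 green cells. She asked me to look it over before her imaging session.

She should expect almost none. Even with this strong, antibody-stained reporter, sNPF-GAL4 labels about zero s-LNvs and LNds per hemisphere in females and under 0.5 of each in males. Peptide maps mislead here because a driver may capture only part of a gene's regulation. She should find the cells by Timeless and PDF, score GFP inside them, and confirm the staining in the mushroom bodies. The evidence is sparse and covers one line, so she should pilot males too and base further dissections on her own counts.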